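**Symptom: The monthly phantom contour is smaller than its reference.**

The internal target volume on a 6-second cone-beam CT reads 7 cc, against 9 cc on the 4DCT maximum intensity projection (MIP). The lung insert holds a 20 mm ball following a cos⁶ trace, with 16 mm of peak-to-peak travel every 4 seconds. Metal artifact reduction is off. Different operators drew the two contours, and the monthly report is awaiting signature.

**Assessment:** Handle this as an ordinary contouring or setup discrepancy. Fast scans can abruptly lose most of an envelope when a target dwells at exhale and sweeps briefly through a long path. For a 2 cm ball, expect that from 15 mm amplitude, meaning 30 mm peak to peak. Here the amplitude is only 8 mm, within the range up to 10 mm where the fast scan should match the MIP.

**Action:**

1. Check the reference against πd³/6 + πd²A/2. With diameter d = 2 cm and amplitude A = 0.8 cm, the swept volume is 9.2 cc, so the MIP is reasonable.
2. Have one operator redo both contours at −600 HU, clearing artifacts in the same lung window.
3. Align the images on the stationary phantom body. Look for similar volumes and a Dice overlap near 0.8.
4. If the gap remains, verify the actuator's actual travel and the scanner's HU calibration, then rescan.

Sign the report once the volumes agree within your usual tolerance. The fast protocol remains suitable for this test.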